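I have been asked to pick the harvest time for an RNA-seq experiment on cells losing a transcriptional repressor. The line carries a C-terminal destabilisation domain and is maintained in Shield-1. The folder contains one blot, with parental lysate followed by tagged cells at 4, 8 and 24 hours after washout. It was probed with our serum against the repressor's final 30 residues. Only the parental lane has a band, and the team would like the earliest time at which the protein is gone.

First I need to see the fusion in cells kept on Shield-1, using an antibody against a region well away from the tag. Until then, those empty lanes cannot justify any harvest time. Our serum is polyclonal, but a short peptide may elicit antibodies to very few epitopes. If they need the free carboxyl end, the fusion could be abundant and invisible, and boiling in SDS would not help. I could end up sequencing cells that never lost the repressor. The evidence for this failure is slim and its mechanism unproven, so I will let the controls decide.

1. I will load parental cells, tagged cells on ligand and each washout sample on duplicate blots. One gets the independent antibody and the other gets our serum. Anti-tag would also reveal the fusion, but would miss any untagged repressor.

2. I will require a band in the ligand lane at the native apparent mass plus the domain's mass. If only the independent antibody finds it, our serum is useful solely for spotting leftover native protein. If both find it, either will serve. If neither does, expression is unconfirmed and sequencing must wait.

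3. I will serially dilute the stabilised tagged lysate to find the linear range and detection limit. Diluting parental lysate would tell me only about the native protein.

4. With an antibody that passes, I will normalise to loading and calculate depletion at each time as 1 − (washout signal / signal on ligand). An undetectable band gets a bound based on the detection limit.

5. I will inspect smaller bands, since cleavage could free a working domain from its degron. Fragments that shift relative to parental ones still carry the tagged end, while unshifted ones may escape degradation.

I will then choose the earliest time at which the verified band has fallen to a low plateau. If it never falls, the line is unsuitable for this experiment.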